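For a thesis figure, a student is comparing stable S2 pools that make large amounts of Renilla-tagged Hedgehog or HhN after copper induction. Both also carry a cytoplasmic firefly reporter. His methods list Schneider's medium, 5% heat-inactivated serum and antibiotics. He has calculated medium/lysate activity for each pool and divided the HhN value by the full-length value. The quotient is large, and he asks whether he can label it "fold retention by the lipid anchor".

Serum is the only meaningful cholesterol source in that recipe. Fly cells cannot build sterols, yet each Hedgehog molecule consumes one cholesterol when it cleaves itself. Heavy expression can exceed the supply, leaving unmodified precursor in the endoplasmic reticulum.

To see how this enters his quotient, call the full-length lysate signal L and its processed share f. Assuming equal light output from both forms, mature protein contributes fL. If only that pool is released, the medium signal is q × fL, where q is release relative to mature cellular protein. Thus R(Hh) = qf, and his quotient is

G = R(HhN)/R(Hh) = [R(HhN)/q] × (1/f).

If only a third is processed, G is inflated threefold with no change in the anchor. Supplying cholesterol should raise f and R(Hh) without raising R(HhN), because HhN bypasses cleavage.

He should therefore grow both pools with a water-dispersible cholesterol supplement for five days before induction, replenishing it whenever he changes medium. The starting strength is 1×, meaning 40 µL of 250× concentrate in 10 mL. He can then induce for 36 hours with 100 µM copper sulfate in freshly supplemented medium.

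The dose his pools need must be found by testing, for example at 0, 0.5×, 1× and 2×. A lysate blot against the signalling domain gives f as the roughly 56 kDa band divided by the sum of that band and the roughly 80 kDa precursor. He should take the lowest dose on the plateau that leaves cells healthy, checking firefly activity as he remeasures both ratios. Carrier alone, if obtainable, will reveal effects of the vehicle on release.

The figure should show R, f and dose, with q = R/f as the corrected estimate. Its label should read "relative secretion". HhN itself lingers in the endoplasmic reticulum and Golgi and responds more strongly to COPII depletion, so even at f = 1, G would not isolate retention by the anchor.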